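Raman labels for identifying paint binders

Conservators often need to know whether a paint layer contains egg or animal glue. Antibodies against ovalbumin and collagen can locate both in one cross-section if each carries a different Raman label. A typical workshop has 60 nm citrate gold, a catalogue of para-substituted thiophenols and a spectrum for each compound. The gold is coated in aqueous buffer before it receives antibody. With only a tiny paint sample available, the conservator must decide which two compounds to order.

Begin with a table of Hammett constants. Write σp beside each catalogue entry, retain those with strongly positive values, and look for separate bands among those alone. This leads to nitro (σp 0.78) and cyano (0.66), read at 1336 and 2225 cm⁻¹ respectively.

The order of these decisions matters because the label also alters the force keeping the gold in suspension. Incoming thiols remove citrate and with it some negative charge. Electron-withdrawing substituents leave the particles well charged. Methoxy, hydroxy and amino groups, attractive for their polarity, are electron donors, and they can cost most or all of a preparation. Neither affinity for water nor a distinctive spectrum predicts a stable label.

Trouble starts at a σp of around −0.2, although the evidence is narrow and other doses, pH values or particle sizes may move that point. Before committing any paint, centrifuge and resuspend coated and uncoated gold side by side. A sound label stays red and matches the uncoated absorbance near 539 nm. A violet suspension or black deposit should be discarded.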